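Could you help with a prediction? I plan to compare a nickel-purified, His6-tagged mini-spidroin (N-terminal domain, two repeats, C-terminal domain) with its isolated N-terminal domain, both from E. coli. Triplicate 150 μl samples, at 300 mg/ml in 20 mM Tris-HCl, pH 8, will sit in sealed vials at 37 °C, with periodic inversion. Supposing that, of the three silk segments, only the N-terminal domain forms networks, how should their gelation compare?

Both should gel, and the isolated N-terminal domain should set sooner and probably give a more densely connected network.

The mini-spidroin contains the network-forming domain, so it can gel even if its other segments are only passengers. However, equal masses supply unequal amounts of that domain. Taking rough molecular masses of 14 kDa for the isolated domain and 33 kDa for the mini-spidroin, 300 mg/ml corresponds to about 21 mM and 9 mM. The isolated preparation therefore has a little over twice as many assembling units, which favours nucleation and growth. The mini-spidroin still supplies roughly 130 mg/ml of N-terminal domain, which should be ample for a network, although its attached segments will affect packing and crowding, so the gelation times need not differ by exactly twofold.

Could the His6 tag be driving the association instead? It is under 1 kDa, and its histidines are almost uncharged at pH 8, so it adds little attraction or repulsion. Its most plausible way to link molecules is through nickel carried over from the column, but bridging a substantial share of 9–21 mM protein would take millimolar metal, far above the traces expected after exchange into Tris. The tag is therefore very unlikely to create a gel or reverse the order.

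In the inversion test, expect the N-terminal domain vials to stop flowing first, with the mini-spidroin vials following and both ending as self-supporting gels. Check frequently at the start, because at these concentrations widely spaced inspections could find both already set.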